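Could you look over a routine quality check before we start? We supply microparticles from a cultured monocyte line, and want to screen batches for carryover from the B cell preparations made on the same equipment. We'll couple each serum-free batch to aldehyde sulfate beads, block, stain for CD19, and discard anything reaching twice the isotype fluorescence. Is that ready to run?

Not quite. Your rule uses one reagent to predict how another behaves when there is nothing to find. Each binding reagent has its own tendency to stick to a sample, so a gap between two can appear with no target present.

Your anti-CD19 could bind perfectly pure monocyte particles more than the isotype does. You would then discard good batches and hunt for contamination that never occurred.

Apparent CD19 staining does occur on unrelated microparticles, even with clean particle-free controls, and twice isotype is no safe cutoff. Confirm that your monocytes lack CD19, then make several reference batches by the same procedure on equipment that has never handled B cells. Stain equal amounts of reference and production particles with the same conjugate at the same concentration. Check that a deliberate addition of B cell particles is detectable, too.

Run the antibody on blocked beads alone, as experience with blocking varies. Glycine plus 5% bovine serum albumin can suffice. If it doesn't, try staining and washing before coupling. In either order, keep the reference batches, and flag only an excess over them that consistently exceeds their own variation.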